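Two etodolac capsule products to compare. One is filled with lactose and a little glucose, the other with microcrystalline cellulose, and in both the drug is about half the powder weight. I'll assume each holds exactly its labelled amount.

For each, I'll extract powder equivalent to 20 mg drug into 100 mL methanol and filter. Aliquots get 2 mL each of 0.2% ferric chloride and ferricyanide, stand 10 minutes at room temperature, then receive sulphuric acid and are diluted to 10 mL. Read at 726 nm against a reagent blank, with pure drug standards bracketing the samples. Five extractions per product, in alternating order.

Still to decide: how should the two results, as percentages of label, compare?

Your colour comes from etodolac reducing iron(III), with the resulting iron(II) forming Prussian blue, so the question is whether lactose and glucose could add reducing power of their own. Each extraction contains about 20 mg of filler alongside 20 mg of drug. Lactose dissolves poorly in methanol, but at that dilution I wouldn't count on filtration removing it, so suppose sugar and drug reach the tube in roughly comparable molar amounts.

A few percent of that sugar would then have to react to shift your result noticeably. Sugars reduce ferricyanide readily in hot alkali, where they form reactive enediols. Your mixture is already acidic from the ferric chloride, stands for only ten minutes at room temperature, and is then acidified further. Sugar oxidation should be negligible under those conditions, and such small amounts bind iron too weakly in acid to hinder colour formation. The cellulose stays on the filter, and about 20 mg of it is unlikely to retain appreciable etodolac against 100 mL of a good solvent.

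I'd expect the two products to agree within experimental scatter, both close to 100% of label, with no upward bias for the sugar-filled capsules.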